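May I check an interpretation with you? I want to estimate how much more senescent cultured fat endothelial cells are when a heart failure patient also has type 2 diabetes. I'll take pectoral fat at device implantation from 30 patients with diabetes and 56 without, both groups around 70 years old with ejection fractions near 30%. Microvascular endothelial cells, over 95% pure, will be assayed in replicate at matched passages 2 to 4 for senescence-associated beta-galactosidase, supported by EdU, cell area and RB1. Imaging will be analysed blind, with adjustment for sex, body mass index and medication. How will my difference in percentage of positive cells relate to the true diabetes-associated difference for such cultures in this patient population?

My first thought is that your difference should estimate the true one fairly, since the groups are similar in age and cardiac function, and the tissue source, passages and blinded scoring are shared.

Could the comparator cells already be senescent enough to hide something? At around 70, with heart failure, these donors will probably have a raised baseline. But both groups share that background, and you're asking what diabetes adds to it, so it is the right baseline. It would only squeeze the measurement if nearly all the comparator cells stained positive. That is implausible for cultures that have expanded to passages 2 to 4, and your EdU and staining percentages would make it obvious.

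So the simple reading holds. Your adjusted difference in percentage points should be close to the true diabetes-associated difference for such cultures, within sampling error, with no particular reason to expect an overestimate or underestimate. Average the replicates for each patient and report the difference with a confidence interval based on the 30 and 56 donors.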